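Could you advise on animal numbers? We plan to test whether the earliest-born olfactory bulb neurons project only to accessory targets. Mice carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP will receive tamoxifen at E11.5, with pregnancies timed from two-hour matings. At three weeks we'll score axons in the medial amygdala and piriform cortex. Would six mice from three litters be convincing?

Uncertain embryonic age is the usual worry, but your short mating window takes care of that. My concern is that "only" rests on an empty target, and a tagged cell must also fill its axon with marker to be seen. Whenever detection makes a second demand, true positives that fail it get counted as negatives. In proximity labelling, where an enzyme marks nearby proteins with biotin, a real neighbour can stay faint, possibly because it offers few attachment sites.

Your faint neighbour is the main bulb mitral cell. This reporter barely shows its axons, possibly through transgene silencing, though that is untested. E11.5 tamoxifen tags a mixed population, yet all six mice would look accessory-specific, and so would sixty.

Spend the first animals on the reporter instead. Induce a group at E12.5, when mitral tagging peaks. If mitral axons are undetectable even then, their absence at E11.5 tells you nothing. Also repeat the E11.5 induction with ROSA26-TRE-mGFP, keeping drivers and dose fixed. Expect both pathways to appear, and size your main cohort around that reporter.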